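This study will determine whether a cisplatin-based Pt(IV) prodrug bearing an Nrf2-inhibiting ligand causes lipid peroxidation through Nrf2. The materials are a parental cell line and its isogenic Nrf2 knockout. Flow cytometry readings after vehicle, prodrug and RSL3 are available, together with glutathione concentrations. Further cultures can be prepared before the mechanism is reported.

Conventionally, a response lost in the knockout is assigned to the target. That inference assumes equal exposure to active drug, yet deleting Nrf2 may also hinder Pt(IV) reduction. Neither a raised baseline nor an RSL3 response verifies the assumption.

Each genotype will therefore receive vehicle and matched doses of prodrug, ligand, cisplatin, and ligand with cisplatin. Free cisplatin will test platinum sensitivity independently of reduction.

The deciding endpoints, sampled at three times, will be uptake (total cellular platinum) and release (DNA-bound platinum divided by total cellular platinum). Lower release with comparable uptake will be classified as impaired activation. Target dependence will be considered supported only if both endpoints are comparable and the assay has headroom. Otherwise, any absent response will be reported without attributing it to the target.

Glutathione will be descriptive only, because protein cysteines can also reduce Pt(IV). As the literature on glutathione dependence is inconsistent, we will check this compound by measuring both endpoints in parental cells depleted with buthionine sulfoximine.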